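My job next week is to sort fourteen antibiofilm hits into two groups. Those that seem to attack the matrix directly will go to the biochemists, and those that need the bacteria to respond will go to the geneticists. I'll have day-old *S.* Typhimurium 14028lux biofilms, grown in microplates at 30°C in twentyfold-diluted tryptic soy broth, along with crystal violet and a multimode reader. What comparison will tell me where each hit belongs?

I need to see which hits still work when metabolism is shut down, so everything depends on really shutting it down. A preservative dose of sodium azide, 0.02–0.2%, would leave the biofilm active, and I could send cell-acting hits to the biochemists by mistake. These biofilms need about 6% (w/v) for 2 hours before their luminescence, my stand-in for metabolism, is fully suppressed.

First I'll run 0.5–10% azide against plain medium, taking readings every 15 minutes, to find the smallest dose and briefest exposure that put the light out. Anything below about 6% must also reversibly block a disperser known to need active cells, since darkness alone wouldn't prove that it can. Strong azide is very poisonous, so it gets its own waste bottle and never meets acid or the sink.

After pretreatment, I'll split the wells. Half will keep their azide and half will get azide-free medium, and each half will receive hits or vehicle. I'll include JG-1 or M4 at 80 µM, because both remove nothing while 6% azide remains and disperse progressively once it's gone. At 2 and 4 hours I'll stain and divide by the matching vehicle value. Azide alone won't strip biomass in that time.

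I'll also do viable counts and repeat both readouts with equimolar sodium chloride, which is 5.4% for 6% azide.

Is this certain to sort them correctly? No. Halted respiration is the likely cause of the block, but 0.92 M salt might play a part. Dispersal after washout doesn't prove full recovery, and activity under azide only makes a hit a candidate for acting on the matrix.

If salt reproduces the azide effect, I'll postpone sorting until I have a low-salt way to arrest the cells. Otherwise, reversibly blocked hits go to genetics, and hits that keep working in silenced wells go to biochemistry.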